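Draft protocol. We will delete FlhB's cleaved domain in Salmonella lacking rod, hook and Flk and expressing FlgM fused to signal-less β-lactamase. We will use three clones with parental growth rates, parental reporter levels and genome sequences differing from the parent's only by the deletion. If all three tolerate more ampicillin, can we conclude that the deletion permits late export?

Comments. Reporter overproduction is the obvious objection, but the matched levels answer it.

An endpoint assay can also conceal a substitute mechanism, as when DNA stripped of an important methyl group still binds its protein, probably because the complex rearranges. In selections where duplicated flhB masks the common mutants, about half the survivors can be secY (prl) mutants exporting unchanged reporter through Sec. Others can have damaged fliQ, fliP or fliR pores that let FliK trigger switching without a structure.

Both explanations require an additional mutation, and your clones will have none. Increased resistance can therefore be credited to the deletion and read as late export in the usual way.

1. Grow the parent and the three clones alike.
2. Measure their ampicillin minimum inhibitory concentrations side by side.
3. Report a consistent increase as late export permitted by the deletion.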